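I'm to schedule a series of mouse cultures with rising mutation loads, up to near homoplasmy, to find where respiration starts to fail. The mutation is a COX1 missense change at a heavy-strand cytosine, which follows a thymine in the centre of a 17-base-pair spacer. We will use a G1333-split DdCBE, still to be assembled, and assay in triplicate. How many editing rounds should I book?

Any timetable assumes a yield per round, and mine rests on an open choice between two ways of attaching the enzyme's halves. These aren't equivalent. Each favours a different DNA strand, probably because of the way the assembled deaminase sits against the duplex.

If I leave that to cloning convenience, the heavy strand may be the disfavoured one. Every round would add less than planned, and my series could end below the threshold, making the mutation look harmless.

So I'll specify G1333-C on the light-strand TALE, opposite the target, and G1333-N on the heavy-strand TALE. The first booking is a one-week comparison with the reciprocal in sorted cells, followed by a screen of four TALE pairings. If the best gives 40–70% per round, about four rounds should approach homoplasmy. Stray mutations could also impair respiration, so I'll check the whole mitochondrial genome and, if needed, reduce expression with a 3′ ribozyme, T2A or both. That may slow editing, so I'll fix the dates only after measuring the final construct's yield.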